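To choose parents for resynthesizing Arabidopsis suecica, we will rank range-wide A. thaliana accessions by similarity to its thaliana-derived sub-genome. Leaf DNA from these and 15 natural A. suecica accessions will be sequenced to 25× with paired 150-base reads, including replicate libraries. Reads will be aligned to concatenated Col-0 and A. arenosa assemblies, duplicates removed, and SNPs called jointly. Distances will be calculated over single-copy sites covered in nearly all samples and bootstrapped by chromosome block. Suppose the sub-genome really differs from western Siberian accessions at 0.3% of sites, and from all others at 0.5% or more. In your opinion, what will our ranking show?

If this ranking came out wrong despite concordant libraries and tight bootstraps, the cause would have to be systematic and spread across the genome. Alignment is the obvious candidate, because reads resembling Col-0 map more readily and every replicate would share that bias. However, 0.5% divergence means less than one mismatch per 150-base read on average, which aligners handle easily. Serious losses occur in highly divergent or structurally variable regions, which your shared, single-copy filter largely removes. To erase the gap, bias would have to hide about 40% of a competitor's differences while hiding none of the Siberian ones. At 25×, I would roughly expect a differential error of a few percent at most.

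The other step those controls cannot see is sub-genome assignment. Arenosa-derived reads could land on Col-0 and add false differences, particularly where the arenosa assembly is incomplete or homoeologous exchanges have altered dosage. But the two species differ by several percent, giving most read pairs many distinguishing bases, and the concatenated reference lets them find the right copy. Residual errors should be local and would mostly add similar distance to every thaliana accession. Reversing the order would require a net shift of about 2,000 differences per megabase in favour of a particular competitor, which is implausible here.

I expect your ranking to put the western Siberian accessions first, with strong block-bootstrap support and broad agreement across the 15 A. suecica accessions. Distances should be near 0.3% against 0.5% or more, provided the denominator includes callable invariant sites, although both may be somewhat lower because the filters favour conserved sequence. Individual blocks may favour other populations through shared ancestral variation, and close Siberian relatives may swap places. That group is the sound choice for your thaliana parents.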